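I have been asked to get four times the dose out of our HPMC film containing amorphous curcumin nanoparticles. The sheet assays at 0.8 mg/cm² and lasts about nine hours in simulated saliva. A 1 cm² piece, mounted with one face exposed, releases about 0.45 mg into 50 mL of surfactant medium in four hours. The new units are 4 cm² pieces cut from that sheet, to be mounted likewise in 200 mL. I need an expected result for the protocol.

Packing more amorphous drug into each square centimetre of a persistent gel can make fewer milligrams come out, probably through precipitation inside it. Here, though, I am cutting bigger pieces from the same sheet. Each patch of gel holds as much drug as before, and the ratio of dose to medium is unchanged.

I can therefore scale by area. I expect 0.45 × 4 = 1.8 mg at four hours, which in 200 mL is 9 µg/mL. I will keep the present matrix, standards and dilutions and run the normal replicates.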